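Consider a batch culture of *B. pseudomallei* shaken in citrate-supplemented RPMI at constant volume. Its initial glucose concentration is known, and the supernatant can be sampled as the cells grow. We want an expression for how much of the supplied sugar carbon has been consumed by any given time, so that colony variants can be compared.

Equating consumption with glucose loss would credit the cells with carbon that is still dissolved around them. Gluconate temporarily reaches some 30–90% of the initial glucose in such cultures. An unassigned glucose dehydrogenase is probably responsible, but the balance does not depend on how or where gluconate forms.

Let G and A be the molar concentrations of glucose and gluconate in the medium, and let C be net consumption. One mole of glucose yields one mole of gluconate, with all six carbons retained. The missing glucose therefore divides into two parts:

G(0) − G(t) = [A(t) − A(0)] + C(t).

Rearranging gives:

C(t) = [G(0) + A(0)] − [G(t) + A(t)].

The carbon consumed per litre is 6C(t). Glucose loss exceeds C by exactly the gluconate accumulated, so the two estimates agree again once gluconate has disappeared. Until then, A cannot be inferred from G, because variants with similar glucose curves can differ greatly in gluconate.

Measure both through time in each variant, for example by proton NMR, and compare the variants using C.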